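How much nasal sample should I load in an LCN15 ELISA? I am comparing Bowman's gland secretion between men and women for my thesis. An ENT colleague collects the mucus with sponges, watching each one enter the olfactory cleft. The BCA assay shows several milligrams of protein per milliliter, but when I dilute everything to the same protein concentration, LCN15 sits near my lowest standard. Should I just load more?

A marker-to-protein ratio depends on which secretions supplied the protein, and adding saline leaves it unchanged. Loading more will raise your signal, but you will be measuring the same mixture. A cleft sponge probably collects largely respiratory mucus, however carefully it is placed, because the olfactory lining lies in deep patches.

A small head-down wash gives around tenfold more LCN15 per unit protein despite being much more dilute. With the participant kneeling face down, forehead touching the floor, run 1 mL of saline at 37°C into one nostril. After a minute, have them stand and drain it into a tube. Snap-freeze it in liquid nitrogen and keep it at −80°C. Begin your ELISA dilution series around 2.5 µg/mL total protein.

Support for this is still thin, so verify it. Collect respiratory mucus with a sponge left in the nostril for ten minutes, then divide your wash's LCN15-to-protein ratio by the respiratory ratio. Expect enrichment in the tens. If it is low, check posture first.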